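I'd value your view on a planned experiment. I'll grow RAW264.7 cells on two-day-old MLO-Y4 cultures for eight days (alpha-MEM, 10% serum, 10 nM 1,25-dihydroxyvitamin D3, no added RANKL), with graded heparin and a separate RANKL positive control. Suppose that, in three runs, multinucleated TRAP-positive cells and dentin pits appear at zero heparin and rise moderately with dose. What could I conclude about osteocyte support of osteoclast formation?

Let's follow a RAW264.7 cell as it lands on the osteocytes. It meets vitamin D straight away, so could that alone make it an osteoclast? Vitamin D can shift macrophage differentiation, but fusion into a resorbing cell ordinarily needs RANK signalling. Here it acts mainly on the MLO-Y4 neighbours, favouring RANKL over its decoy, osteoprotegerin. To mislead us, it would have to produce both multinucleated cells and dentin pits without those neighbours, which is very unlikely. A RAW-only well with vitamin D would document that.

Over the following days, our cell divides, touches osteocytes and fuses. With routine feeding, could it still be crowded out or dead by day eight? Some early osteoclasts may die, lowering our counts, but their pits remain, and the loss cannot create a false positive.

So we can conclude that, with vitamin D present, MLO-Y4 cells support the formation of functional osteoclasts without added RANKL, and that heparin moderately enhances this in co-culture. The zero-heparin wells establish the support. Heparin binding osteoprotegerin is a plausible explanation for the rise, though we haven't shown which cell or molecule it acts on.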